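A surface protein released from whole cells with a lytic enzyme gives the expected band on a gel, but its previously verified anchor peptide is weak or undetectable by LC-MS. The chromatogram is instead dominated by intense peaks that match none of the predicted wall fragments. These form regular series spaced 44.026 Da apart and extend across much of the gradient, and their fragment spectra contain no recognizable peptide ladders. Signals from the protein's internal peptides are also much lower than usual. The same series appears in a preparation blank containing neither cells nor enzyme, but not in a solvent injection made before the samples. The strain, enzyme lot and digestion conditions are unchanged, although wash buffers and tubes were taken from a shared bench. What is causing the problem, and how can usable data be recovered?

This is polyethylene glycol or a related detergent, such as Triton or Tween, suppressing peptide ionization. The blanks implicate the preparation, most likely the shared buffers, followed by the tubes.

1. Locate the source by running each buffer and a tube rinse separately, after flushing the column and cleaning the source until blanks are clear.
2. Rescue remaining protein by SDS-PAGE, washing the excised band thoroughly before digestion.
3. For existing digests, try strong cation exchange or detergent-removal resin on a portion, checking anchor peptide recovery. Ordinary C18 desalting retains the polymer too.
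4. If recovery is poor, repeat with fresh buffers, detergent-free glassware and trusted polypropylene tubes, checking a preparation blank first.

Reacquire the data, because background subtraction cannot restore suppressed signals.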